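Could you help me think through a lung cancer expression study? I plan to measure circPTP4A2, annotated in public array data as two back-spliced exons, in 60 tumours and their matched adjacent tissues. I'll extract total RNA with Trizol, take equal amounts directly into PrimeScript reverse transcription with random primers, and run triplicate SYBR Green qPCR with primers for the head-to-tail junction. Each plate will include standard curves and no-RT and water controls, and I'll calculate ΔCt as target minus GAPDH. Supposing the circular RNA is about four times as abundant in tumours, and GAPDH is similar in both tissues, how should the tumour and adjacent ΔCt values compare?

The circle starts in a mixture of tumour, stromal and immune cells, so the measurement is a tissue average. In Trizol it enters the aqueous phase and precipitates with other RNA. There is no poly(A) selection to leave it behind, and random primers can copy it despite its lack of a tail. Circles resist exonucleases better than GAPDH mRNA, so unequal degradation could inflate the ratio in one tissue. However, even a one-cycle error requires a twofold differential loss, which is unlikely with short amplicons and similarly handled pairs.

During reverse transcription, the enzyme may travel around a small circle more than once, producing several junction copies. This can inflate absolute abundance, but the same circle meets the same enzyme in both tissues, so the factor should largely cancel.

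At PCR, ordinary linear PTP4A2 cDNA is present but lacks the head-to-tail junction and goes uncounted, making RNase R unnecessary for routine quantification. A genomic rearrangement or trans-splicing could put that junction in a linear RNA, which the no-RT control would not reveal. Such molecules would have to supply a substantial share of the signal to distort a fourfold difference. Trans-splicing is generally rare, and nothing suggests a rearrangement recurring across these patients. Sequencing the product and testing RNase R resistance in a few samples would be enough to confirm its identity.

Tumour ΔCt should therefore be about two cycles lower than adjacent ΔCt, provided the standard curves show near-doubling per cycle. For illustration, an adjacent value of 10 would correspond to a tumour value near 8, giving a ΔΔCt of −2 and a relative abundance of four. At 90% efficiency the gap would be about 2.2 cycles, with individual pairs scattering around it.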